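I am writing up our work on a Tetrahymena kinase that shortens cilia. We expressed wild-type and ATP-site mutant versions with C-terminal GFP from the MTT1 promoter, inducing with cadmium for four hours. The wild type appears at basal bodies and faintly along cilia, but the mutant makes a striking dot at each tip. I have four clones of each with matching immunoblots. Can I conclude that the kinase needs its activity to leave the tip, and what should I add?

The usual argument is that both proteins carry GFP, so the mutation must explain the difference. Its flaw is that tag and mutation can interact. Active kinase may restrain its own delivery, while the mutant becomes crowded enough for weak GFP self-association to hold it. That mechanism is unproven, but neither your blots nor your clones exclude it.

Here is what I would do.

1. Most importantly, replace GFP with mCherry in both constructs, retaining MTT1, the linker and the C-terminal position. Also look up whether your GFP is monomeric.
2. Induce all four to similar levels, and make sure the wild-type mCherry fusion still shortens cilia.
3. Draw base-to-tip profiles and take (tip − background)/(shaft − background), using means. Look for a mutant excess beyond clone-to-clone scatter with each tag.
4. Image an intraflagellar transport marker in another color to see whether the machinery piles up too.

If the dot persists, test exit alongside delivery and retention. If it vanishes, report a likely tag artifact and drop the claim. Antibody staining of the untagged mutant, ideally at native levels, can establish which pattern is real.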